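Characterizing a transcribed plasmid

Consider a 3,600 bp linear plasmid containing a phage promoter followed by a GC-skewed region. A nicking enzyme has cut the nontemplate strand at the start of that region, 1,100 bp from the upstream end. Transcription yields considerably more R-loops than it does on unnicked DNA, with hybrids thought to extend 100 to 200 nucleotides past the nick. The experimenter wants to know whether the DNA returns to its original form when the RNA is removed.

RNA removal need not restore this duplex. The displaced strand often pairs with itself, probably through ordinary hairpins, leaving the template covered only by RNA. RNase H can therefore create an S1 nuclease target.

Add both enzymes simultaneously, using an S1 dose that barely cuts nicked, untranscribed DNA. Gapped molecules give a sharp 1,100 bp fragment and a smear at total length minus nick position minus hybrid length, here 2,300 to 2,400 bp. Much DNA stays full length. Omitting the nick, transcription or either enzyme should greatly weaken both products.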